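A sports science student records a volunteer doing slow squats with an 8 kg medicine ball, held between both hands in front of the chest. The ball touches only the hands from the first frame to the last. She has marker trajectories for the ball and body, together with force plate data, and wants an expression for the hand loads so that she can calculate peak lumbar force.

For mass m, acceleration a, gravity vector g and surface reaction S, Newton's law gives ma = mg + S − 2F. Each hand therefore receives F = −(m/2)(a − g) + S/2.

Neglecting S in a lift's outer quarters can raise spinal peaks by up to roughly 25% and move them towards pickup or placement. This ball meets no surface, so S = 0. Use F = −(m/2)(a − g) throughout.

Reports of accuracy are mixed, so verify that the largest vertical pelvis residual, not merely its average, stays under 5% of peak net external force.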